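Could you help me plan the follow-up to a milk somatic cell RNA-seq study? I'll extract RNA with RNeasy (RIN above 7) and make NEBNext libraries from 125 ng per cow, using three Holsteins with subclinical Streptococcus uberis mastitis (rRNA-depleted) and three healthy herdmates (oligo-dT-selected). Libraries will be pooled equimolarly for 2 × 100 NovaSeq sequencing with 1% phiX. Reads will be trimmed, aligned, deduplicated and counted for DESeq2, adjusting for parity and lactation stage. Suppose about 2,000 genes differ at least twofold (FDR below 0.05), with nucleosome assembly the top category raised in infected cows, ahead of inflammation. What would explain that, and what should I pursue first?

The first thing to consider is which RNAs can enter each library. Oligo-dT selection captures polyadenylated transcripts, whereas rRNA depletion retains transcripts with or without a tail. Here every infected cow gets one method and every healthy cow gets the other, so differences in capture will be scored as effects of infection.

That matters particularly for nucleosome assembly, a category dominated by replication-dependent histone genes. Their mRNAs normally end in a stem-loop instead of a poly(A) tail, so oligo-dT recovers them poorly. Dozens can appear roughly tenfold or more enriched in depleted libraries made from identical RNA, easily enough to top the ranking. Many noncoding and incompletely processed RNAs will shift in the same direction. Good RIN values, equimolar pooling and deduplication cannot restore uncaptured molecules, and DESeq2 cannot separate method from disease when the two coincide completely.

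A biological explanation deserves consideration, since mastitis changes the cell mixture in milk and proliferating cells make more histone mRNA. However, the influx is mainly of neutrophils, which do not divide, and their extracellular traps use existing histone protein. Cell composition probably explains much of the inflammatory signal, but is a poor explanation for a larger histone signal.

The likeliest cause of the nucleosome result is therefore library preparation, which would also account for an unknown share of the 2,000 genes. The first step is to prepare all six samples together by one method, using rRNA depletion if histone and noncoding transcripts matter, or oligo-dT if ordinary mRNAs suffice. If the libraries already exist, they should be remade from retained RNA. A quick supporting check is whether nonpolyadenylated RNAs such as RMRP, RPPH1 and 7SK rise with the histones while polyadenylated histone variants change much less. Chromatin follow-up should wait, and inflammatory genes that survive the matched comparison should be pursued first, alongside differential cell counts.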